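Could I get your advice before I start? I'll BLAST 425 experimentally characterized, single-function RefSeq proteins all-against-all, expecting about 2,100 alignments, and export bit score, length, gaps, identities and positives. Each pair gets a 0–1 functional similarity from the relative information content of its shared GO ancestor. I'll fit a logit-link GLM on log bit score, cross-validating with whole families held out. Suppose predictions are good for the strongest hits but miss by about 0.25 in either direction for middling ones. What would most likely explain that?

Let's start with what bit score responds to. It sums substitution scores and gap penalties along an alignment, so it measures overall sequence conservation. Function can turn on a few residues. A middling score can therefore come from distant proteins doing the same job, paralogues with different substrates, or proteins sharing just one domain.

Could we have lost the answer by dropping length, gaps, identities and positives? Those are largely the ingredients of bit score and are strongly correlated with it. They might separate short, close matches from long, weak ones, but halving a 0.25 error would require them to explain three quarters of the remaining variance. That is unlikely when none tells us which residues changed.

We should also ask what moves the response. GO terms vary in depth, so a small annotation difference can shift the shared ancestor's information content considerably. That probably adds scatter which no alignment statistic can recover.

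Now suppose there were no extra information in those statistics at all. We would see strong hits predicted well because they nearly all share a function, and middling hits falling on both sides of a curve that averages conserved and diverged pairs. That is the pattern you describe.

So our likeliest explanation is real variation in function at intermediate sequence similarity, with some contribution from GO's uneven resolution. We can add the other statistics within the same held-out folds, but should expect little gain. Keep the bit-score model and report wider prediction intervals in the middle.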